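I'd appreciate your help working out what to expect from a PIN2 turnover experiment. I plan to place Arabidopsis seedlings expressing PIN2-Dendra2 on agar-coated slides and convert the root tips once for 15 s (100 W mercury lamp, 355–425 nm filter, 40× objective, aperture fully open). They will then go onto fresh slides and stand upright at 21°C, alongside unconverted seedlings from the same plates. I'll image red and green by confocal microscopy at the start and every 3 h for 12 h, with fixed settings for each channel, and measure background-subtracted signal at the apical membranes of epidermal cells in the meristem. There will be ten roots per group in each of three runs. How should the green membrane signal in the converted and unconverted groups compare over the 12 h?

I'll start with the light dose, since an injured root might stop replacing PIN2. If roughly 10 mW reaches a field half a millimetre across, that is about 5 W/cm², or 75 J/cm² in 15 s. This is substantial, but it is a single exposure in the near-ultraviolet and violet, avoiding the short wavelengths that DNA absorbs strongly, and the nearly transparent tip absorbs little. To change the answer, it would have to suppress synthesis for hours. I think a brief disturbance is likelier, and comparing elongation with the unconverted roots would reveal anything lasting.

Next I compare the rates. PIN2 replacement should take roughly several hours, while Dendra2 matures in roughly an hour or two, so maturation adds a modest lag without preventing recovery. Growth carries some cells out of the meristem over 12 h, but their replacements descend from converted cells and are also making new green protein. Measuring the same zone each time therefore still shows recovery, with some contribution from growth.

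I expect the unconverted group to stay approximately steady in green, apart from modest drift from handling and imaging. The converted group should start far lower, though probably above zero because conversion is incomplete. Its green signal should be clearly recovering by 3 to 6 h and then rise more slowly towards the control level as red declines. For an illustrative half-life of 4 h, about 40% of the initial gap would close by 3 h, 65% by 6 h and nearly 90% by 12 h, leaving it close to or somewhat below the controls.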